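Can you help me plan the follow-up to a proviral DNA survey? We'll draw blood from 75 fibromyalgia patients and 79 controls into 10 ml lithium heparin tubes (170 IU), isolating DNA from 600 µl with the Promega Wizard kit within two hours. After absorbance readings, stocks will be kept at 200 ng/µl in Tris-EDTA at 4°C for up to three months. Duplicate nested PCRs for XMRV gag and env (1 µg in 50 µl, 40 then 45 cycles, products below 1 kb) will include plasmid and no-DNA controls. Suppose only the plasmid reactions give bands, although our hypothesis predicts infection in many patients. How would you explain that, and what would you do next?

Let's start at the tube, because heparin also inhibits polymerase and can precipitate with DNA, unnoticed by absorbance. Our 600 µl contains about 10 IU. Assuming roughly 20 µg of DNA, 10% carryover would put 0.05 IU in each reaction, enough to matter. However, Wizard extraction discards most plasma with the red-cell lysate, and nested PCR tolerates partial inhibition. We could miss scarce templates, but erasing many infections is harder. Clean plasmid controls cannot test this.

Next, 5 µl of standard Tris-EDTA contributes only 0.1 mM EDTA, small beside the magnesium. Refrigerated storage should preserve sub-kilobase targets, and 1 µg of DNA is a heavy but workable load, representing about 150,000 cells.

Then we weigh the hypothesis. XMRV arose by recombination during tumor passage in mice and is not an established human infection.

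Our likeliest explanation is therefore true absence. Before reporting that, we should amplify a single-copy human gene and spike about ten plasmid copies into 1 µg of each sample, alongside spiked buffer. If they amplify comparably, we report no detectable XMRV and stop. If only the sample spikes fail, we treat with heparinase or redraw into EDTA, then retest.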